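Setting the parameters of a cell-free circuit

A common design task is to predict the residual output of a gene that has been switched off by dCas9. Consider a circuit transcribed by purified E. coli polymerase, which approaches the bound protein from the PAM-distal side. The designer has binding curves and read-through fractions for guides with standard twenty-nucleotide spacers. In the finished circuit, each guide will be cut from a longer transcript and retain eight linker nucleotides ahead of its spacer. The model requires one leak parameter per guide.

A read-through fraction depends on how the guide's 5′ end pairs, because polymerase dislodges the guide from there. Unpaired linker raises read-through, probably by helping RNA–DNA separation begin. Borrowing the standard guides' values will therefore tend to underestimate leak, even at saturating dCas9. Evidence for this effect is limited, and its length dependence is unknown. Measure each guide as processed, beside its linker-free version, and enter the processed value in the model. If leak is excessive, remove the linker or substitute a short inverted repeat that bridges to the displaced DNA strand.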